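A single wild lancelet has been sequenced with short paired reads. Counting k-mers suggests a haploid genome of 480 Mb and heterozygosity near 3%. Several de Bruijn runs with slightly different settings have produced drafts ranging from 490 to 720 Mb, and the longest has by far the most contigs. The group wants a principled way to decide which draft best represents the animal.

A heterozygous SNP appears only when reads from both alleles align together. Let true heterozygosity be h. If a fraction f of the genome assembles as two copies, length grows by a factor of 1 + f, depth there halves, and SNP density approaches h(1 − f)/(1 + f). Collapsed paralogs instead raise depth and apparent heterozygosity.

Therefore, map reads to every draft, deduplicate, call SNPs, and divide by length. Prefer a contiguous draft nearest 480 Mb and 3%. Choosing the longest rewards redundancy, which can conceal missing sequence that no size filter restores.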